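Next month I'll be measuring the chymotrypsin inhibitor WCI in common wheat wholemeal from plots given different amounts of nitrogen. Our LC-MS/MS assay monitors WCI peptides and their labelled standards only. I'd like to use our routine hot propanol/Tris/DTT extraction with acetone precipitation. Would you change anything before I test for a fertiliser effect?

I would leave it as it is. In some wheat flours, that preparation reads lower than ammonium bicarbonate for total amylase/trypsin inhibitors, notably 0.19, 0.53 and WASI. Experience differs from lab to lab, so compare the two on your flour if you ever widen the panel.

Your sole target is WCI, the one inhibitor that reads much higher with propanol in those flours. Treat every plot's sample identically, account for the share of extract precipitated, and report WCI per gram of flour. Proceed with your routine extraction.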